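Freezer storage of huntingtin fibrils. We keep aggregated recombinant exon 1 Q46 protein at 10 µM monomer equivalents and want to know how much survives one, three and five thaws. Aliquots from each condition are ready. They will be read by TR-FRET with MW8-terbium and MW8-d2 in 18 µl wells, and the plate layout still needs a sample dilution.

Most people would first dilute to about 10 nM to avoid antigen excess, which would probably read as blank.

1. Start near 500 nM final, because this assay spans only roughly 40 nM to a few micromolar. Picomolar sensitivity belongs to washed electrochemiluminescence with the same antibodies.
2. Dilute stock tenfold and combine 9 µl with 9 µl mix containing 3 ng MW8-terbium and 30 ng MW8-d2. This preserves the standard antibody concentrations.
3. Titrate twofold first and choose a point high in the proportional region, because the limit rests on thin evidence and may shift.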